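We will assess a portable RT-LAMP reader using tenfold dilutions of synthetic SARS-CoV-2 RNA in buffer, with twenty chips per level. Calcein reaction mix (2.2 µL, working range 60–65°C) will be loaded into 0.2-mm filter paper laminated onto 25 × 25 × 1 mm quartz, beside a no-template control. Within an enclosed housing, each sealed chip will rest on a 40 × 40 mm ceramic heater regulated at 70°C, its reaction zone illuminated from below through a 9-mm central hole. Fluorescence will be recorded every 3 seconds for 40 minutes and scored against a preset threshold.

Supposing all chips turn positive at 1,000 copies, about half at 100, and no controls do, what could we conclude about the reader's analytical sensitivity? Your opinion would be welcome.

Let's follow the RNA from tube to threshold. Some can stick to plastic or degrade during dilution, so we want fresh dilutions with carrier in low-binding tubes. Only what enters the 2.2 µL counts, so we define copies per reaction. Some then stays in the port or binds to cellulose, and some is never reverse-transcribed. Those last losses are real, but they belong to the performance of the chip we are testing.

The surviving templates need the right temperature, and a 70°C heater looks too hot for a 60–65°C mix. However, our paper sits over the hole, so heat must cross an imperfect contact and travel about 4.5 mm inward through thin quartz while both faces lose heat. With ordinary air cooling, we can roughly estimate a drop of 2–4°C across the quartz and a few more through the contact and laminate. That puts us near the top of the working range. Staying close to 70°C could impair reverse transcription and cost sensitivity, but the geometry makes that less likely, and consistent positives at 1,000 copies show that the reaction works. A fine thermocouple in a dummy chip would give us the actual value.

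Finally, amplification makes pyrophosphate, which takes manganese away from calcein and releases fluorescence. Paper scatters some light and adds background, but a completed LAMP reaction gives broadly the same signal whatever its starting input. The missed chips therefore probably failed to start in time, and the optics are unlikely to be limiting.

We can conclude that the 95% detection limit lies above 100 and probably at or below 1,000 copies per reaction. We would report 1,000 copies as the lowest tested level detected in 20 of 20 chips, with about 50% detection at 100. This describes the reader, chip and chemistry together, for RNA in buffer. Testing 250 and 500 copies would narrow it.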